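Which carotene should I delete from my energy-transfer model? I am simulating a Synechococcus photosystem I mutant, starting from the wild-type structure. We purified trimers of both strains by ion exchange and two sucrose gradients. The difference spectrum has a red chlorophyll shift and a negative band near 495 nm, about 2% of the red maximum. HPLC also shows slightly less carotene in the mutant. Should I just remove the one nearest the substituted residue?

Keep them all until you know that an integral carotene is missing. Your dip is roughly one carotene per monomer, but one extra loose carotene in the wild type gives the same signal. Such pigment can persist through two gradients, and HPLC cannot tell where it was bound. You could end up modelling a vacancy that does not exist.

Dilute both preparations twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Run them side by side on new 10–30% sucrose gradients in that buffer at 240,000 × g for 12 hours, then rescan the trimers. Normalise each baseline-corrected spectrum to its 550–750 nm area, assuming equal chlorophyll counts, and compare mutant minus wild type before and after.

If the dip goes and the red shift is unchanged, model only the chlorophyll change. If it merely weakens, repeat, since three gradients are not known to suffice generally. If it holds and exceeds wild-type variation, confirm it by analysing the repurified pigments, and seek structural evidence to choose the site.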